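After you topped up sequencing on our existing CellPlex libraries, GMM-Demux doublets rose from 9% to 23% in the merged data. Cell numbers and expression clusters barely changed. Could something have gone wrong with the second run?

Possibly, but my best bet is that GMM-Demux is overcalling doublets at the higher depth, even if the run was fine. Resequencing can't create doublets, and stable expression clusters point to the tag counts or their classification. These are the causes I'd consider, in order:

1. Extra depth made the calls worse. Past an optimal depth, GMM-Demux and HTODemux can increasingly label singlets as doublets, possibly because background starts to look like a second positive tag. The new doublets would have a weak second tag. Reclassify with deMULTIplex2 or CellBouncer's demux_tags, which tolerate depth better, then check for too few doublets or excess unassigned cells.
2. The merge was wrong. Adding count matrices counts the same molecules twice, and mismatched tag columns create false doublets. The fix is one cellranger multi analysis with both runs' FASTQs and the original CMO reference.
3. The second run's tag reads were poor or misassigned. Its sample sheet, index assignments and read quality should show this, and it may only need demultiplexing again.

The optimum varies between libraries, so test it. Classify each run alone, then the merged reads downsampled to the original depth, using the same cells and settings. If downsampling restores about 9%, depth is responsible. If only run two looks wrong at matched depth, suspect that run. If both look fine but the downsampled merge doesn't, suspect the merge.

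Also compare RNA counts in the newly flagged cells with those in singlets. Clearly higher counts would suggest real doublets that shallow sequencing missed, particularly if your loading predicts over 9%. Expect about 0.8% per 1,000 recovered cells (0.4% on high-throughput chips), multiplied by 1 − Σp², where p is each sample's share of the pool.

Meanwhile, keep the original calls, which you can use with the deeper expression data.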